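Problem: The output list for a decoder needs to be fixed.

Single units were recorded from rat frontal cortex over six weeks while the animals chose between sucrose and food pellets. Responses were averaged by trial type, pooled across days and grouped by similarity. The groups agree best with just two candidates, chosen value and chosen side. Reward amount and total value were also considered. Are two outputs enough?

Likely issue: Peak agreement between clusters and nearest-variable assignments, usually scored by adjusted mutual information, tends to undercount. Correlated variables have neighbouring clusters, which changing daily preferences can blur together.

Remedy: Fix the output count from prior evidence or regression, adding variables while each explains at least another 5% of responses. Then take the best-scoring subset of that size, even if a smaller subset scores higher. No general correction factor is established, so simulate known variables with your own correlations, noise and daily variability to see how many get lost.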